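At 60–80 kDa, where albumin elutes from a sizing column, plasma shows a peak carrying a fatty-acid-linked oligonucleotide. Yet that peak can remain when albumin is absent, possibly because other proteins of similar size bind the drug. A position on one axis can belong to several species, however obvious one seems.

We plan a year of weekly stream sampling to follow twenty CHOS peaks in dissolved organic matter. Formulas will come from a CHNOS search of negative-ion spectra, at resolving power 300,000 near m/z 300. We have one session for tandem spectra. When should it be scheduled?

These targets are defined by a single coordinate, and repetition never separates things that share it. The CHOS label, like albumin, may take credit for its neighbours, here within about 1 mDa. A year's apparent sulfur trend could partly belong to other compounds.

Book the session before fixing the target list, because a symmetrical, uniquely assigned peak can still contain P, Cl or F ions.

1. Fragment each target window, keeping peaks without formulas.
2. Match measured mass differences at ±0.2 mDa, including phosphorus and halogen losses.
3. Before subformula filtering, compare contradictory matches with decoy rates.
4. Reassign targets with recurring contradictions, allowing those elements, and flag them as possibly mixed.
5. Record weak or poorly fragmenting targets as untested.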